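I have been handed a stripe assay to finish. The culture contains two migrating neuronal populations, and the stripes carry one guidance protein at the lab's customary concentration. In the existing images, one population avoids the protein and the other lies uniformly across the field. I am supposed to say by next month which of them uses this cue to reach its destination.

My first job is to run about five times the customary concentration alongside the original, each with matched controls. I cannot use one population's avoidance to validate the dose for the other, because trapping may demand more protein than repulsion. With EphB1-Fc, that would mean 50 µg/mL plus 80 µg/mL clustering antibody against 10 plus 30. I will score the populations separately and see whether the uniform one now collects on the stripes. It may not, since stopping does not always need more, but I should find out before writing "unresponsive".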